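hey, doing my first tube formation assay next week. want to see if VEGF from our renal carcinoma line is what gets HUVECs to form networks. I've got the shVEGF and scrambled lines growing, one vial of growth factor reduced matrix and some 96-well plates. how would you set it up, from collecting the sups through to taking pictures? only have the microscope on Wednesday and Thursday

I'd collect the sups this week, run the assay Wednesday and keep Thursday for a repeat.

- Seed both lines equally. At 70–80% confluence, wash and add endothelial basal medium with 0.5–1% FBS and no growth supplements for 24 hours. Spin, aliquot and freeze at −80°C. Count the cells to normalise, and confirm knockdown by VEGF ELISA.
- On Tuesday, thaw the matrix on ice in the fridge and chill your tips and plates. Have HUVECs at passage 2–5, with a second flask for Thursday.
- On Wednesday morning, rest the HUVECs in low serum for two to three hours. Add 50 µL matrix per inner well, avoiding bubbles, and set for 30 minutes at 37°C. Keep the remainder on ice.
- Seed 10,000–15,000 HUVECs per well in 100 µL test medium, in triplicate. Compare scrambled, shVEGF, shVEGF plus 20 ng/mL VEGF, unconditioned medium with and without VEGF, and complete growth medium. That takes about 1 mL of matrix.
- Photograph the well centres at 4x in phase contrast at 4, 6 and 8 hours, then measure tube length and meshes with ImageJ's Angiogenesis Analyzer.

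Weaker networks with shVEGF, rescued by adding VEGF, would support your idea. If even the negative control forms good networks, use fewer cells and less serum on Thursday. If the controls work but both sups give equally strong networks despite good knockdown, leftover VEGF or other factors may be saturating the response. In that case, use Thursday to compare both neat and at, say, 1:5 and 1:20 in unconditioned medium.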